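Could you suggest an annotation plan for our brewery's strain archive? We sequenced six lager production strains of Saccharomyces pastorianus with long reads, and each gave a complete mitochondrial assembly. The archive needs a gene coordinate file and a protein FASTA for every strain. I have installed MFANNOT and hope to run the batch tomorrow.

Most people would select table 3, the yeast mitochondrial code, but MFANNOT then accepts AUA as a start. AUA is not an established initiator here and abounds in AT-rich flanking DNA, so many genes end up starting too early.

Run your six assemblies with `-g 4` to set the coordinates. Discard that run's proteins, which misread CUN and AUA for lager yeast. Then extract and join each gene's exons, translate them yourself with table 3, and record table 3 in the archive. Check that core genes begin at AUG, in line with curated homologs.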